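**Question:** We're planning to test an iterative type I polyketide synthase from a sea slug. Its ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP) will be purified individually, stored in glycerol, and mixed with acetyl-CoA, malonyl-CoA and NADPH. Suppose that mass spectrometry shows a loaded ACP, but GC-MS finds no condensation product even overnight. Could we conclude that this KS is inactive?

**Best answer:** You would be testing a contact outside the assembly in which it normally forms. Neighbouring components often add binding surface or hold the participants in place, so real partners can seem indifferent without them. Some small antibody fragments, for instance, stain a cell receptor only when a particular drug is bound, possibly because they touch both. A drug-free screen wrongly rejects them.

Your ACP normally shares a chain with the KS. Without that attachment it may dock too poorly to react, and you would write off a working enzyme. Loading tells you nothing about that docking.

So no, you couldn't. A bird synthase's excised ACP can load normally and give no product, while the same KS works with *E. coli* ACP, a naturally separate protein. For your enzyme this is only a suspicion, since many excised carriers work, but it is cheap to check.

Run *E. coli* holo-ACP beside your own carrier from the start, each at 100 µM holo-protein with 5 µM KS. Verify KS priming and the loading of each carrier. Product with the bacterial ACP, suppressed by cerulenin or by omitting KS, would establish that the KS is competent. Two blanks would be inconclusive, so check that the ketoreductase reduces each acetoacetyl-ACP, and try the intact enzyme in case the KS fragment is at fault.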